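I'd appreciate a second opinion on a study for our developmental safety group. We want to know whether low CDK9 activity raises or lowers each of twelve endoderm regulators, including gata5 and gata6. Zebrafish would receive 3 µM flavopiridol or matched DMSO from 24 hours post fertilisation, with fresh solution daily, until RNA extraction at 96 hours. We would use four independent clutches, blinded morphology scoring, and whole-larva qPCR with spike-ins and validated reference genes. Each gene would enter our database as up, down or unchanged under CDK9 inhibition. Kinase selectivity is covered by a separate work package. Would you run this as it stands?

With selectivity handled elsewhere, I first wonder about normalisation, since inhibiting CDK9 can reduce transcription broadly. Your spike-ins and validated references address that reasonably well. Four clutches, matched DMSO and daily renewal also make clutch effects and drug decay small concerns.

The harder issue is what a single measurement after 72 hours of exposure means. The immediate effect of CDK9 inhibition is reduced release of paused polymerase, so short-lived transcripts, as many regulator mRNAs are, tend to fall within hours. But transcriptional inhibition also frees P-TEFb from its inactive 7SK complex. Under sustained partial inhibition, which is plausible in larvae that survive three days, some genes can recover or overshoot. The same gene could therefore be down early and unchanged or up at 96 hours.

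That window also covers much of liver, pancreas and gut development. Delayed larvae may retain higher levels of early regulators, while smaller organs would lower their share of whole-larva RNA. Both gata5 and gata6 are expressed in the heart as well. Blinded morphology would reveal that development had changed, but neither it nor good normalisation could recover the initial direction of the response.

I think there is a substantial risk that some labels would depend on when you sampled, although I cannot say which genes would reverse. I would not run it with only that endpoint. Keep the design, but add harvests with matched controls about two to four hours after dosing and at 48 hours post fertilisation. Then enter each direction with its exposure duration, treating the earliest as the best estimate of the direct response and the 96 hour value as the whole-larva outcome of prolonged treatment.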